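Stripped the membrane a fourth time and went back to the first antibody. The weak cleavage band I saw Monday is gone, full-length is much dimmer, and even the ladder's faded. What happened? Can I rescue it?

Most likely, repeated stripping removed protein from the membrane. The faded ladder and dimmer full-length band both fit, and the weak fragment would drop below detection first. You can't restore lost protein, but this doesn't invalidate Monday's result.

If you have sample left, rerun it. If this membrane is all you have, make one last attempt:

1. Don't strip again. If it is PVDF and has dried, rewet it briefly in methanol. Wash three times for ten minutes in TBST to clear residual stripping buffer.
2. Block for an hour, then incubate overnight at 4 °C with fresh primary at about twice your usual concentration.
3. Use fresh secondary and, for HRP detection, your most sensitive substrate. Take exposures from seconds to about ten minutes, letting the full-length band saturate.

Treat any recovered band as qualitative, because the two forms may have been lost unequally. Use Monday's original image for quantification, provided it isn't saturated, and be cautious about any loading control probed after stripping.

On the rerun, probe for the cleavage product first, and use a 0.2 µm membrane if it is below about 20 kDa. Image a total protein stain before blocking, and cover the other targets with duplicate gels or two-colour fluorescence.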